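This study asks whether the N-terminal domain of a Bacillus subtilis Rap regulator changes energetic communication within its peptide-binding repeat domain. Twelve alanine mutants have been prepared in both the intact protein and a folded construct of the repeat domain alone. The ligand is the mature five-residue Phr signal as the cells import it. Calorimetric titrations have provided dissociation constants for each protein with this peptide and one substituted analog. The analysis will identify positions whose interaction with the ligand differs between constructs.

The pentapeptide is the entire natural ligand, and calorimetry requires no dye. A longer peptide is needed when a labeled fragment stands in for a larger partner, because distal couplings may then disappear on extension even at similar affinity. Here the binding species has no missing flanks to restore. We will therefore compare the constructs directly using the existing titrations.

For every position, coupling will be computed as RT ln[(Kp × Kl)/(Kw × Kpl)]. Kw refers to the unmodified pair, Kp to mutant protein with native signal, Kl to wild-type protein with analog, and Kpl to mutant protein with analog. A negative result will denote a loss of binding beyond the sum of the single changes.

We will subtract each repeat-domain coupling from its intact-protein counterpart and propagate the uncertainties. Several complete cycles will be repeated independently to establish precision. Differences that clearly exceed that uncertainty will be reported as effects of the N-terminal domain on coupling to the natural signal, and those positions will be taken forward for mechanistic interpretation.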